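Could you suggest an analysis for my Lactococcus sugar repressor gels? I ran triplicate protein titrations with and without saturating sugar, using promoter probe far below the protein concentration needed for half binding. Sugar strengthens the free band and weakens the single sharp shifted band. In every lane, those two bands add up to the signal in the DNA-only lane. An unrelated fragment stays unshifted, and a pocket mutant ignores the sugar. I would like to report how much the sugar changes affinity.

You can fit these gels in the ordinary way. Free probe becomes misleading when protein drags DNA into insoluble material and a ligand prevents that, which shows up as signal stuck in wells or absent from the lane. Your two bands account for the whole input, so the free DNA gained is the complex lost. The unshifted control fragment also supports specific binding.

1. Subtract background and calculate fraction bound as C/(C + F), where C is the shifted band and F is the free band.
2. Fit each titration to fraction bound = P/(Kd + P). Your probe is dilute enough for total protein to stand in for free protein P. If the curves are clearly steeper than this model allows, use a cooperative fit and report the midpoint.
3. For each replicate, divide Kd with sugar by Kd without sugar.
4. Report both apparent Kd values and their ratio, with uncertainty across replicates. If binding with sugar never approaches saturation, give a lower bound.

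A ratio clearly above one supports weakened promoter binding, and the mutant ties that effect to the sugar pocket.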